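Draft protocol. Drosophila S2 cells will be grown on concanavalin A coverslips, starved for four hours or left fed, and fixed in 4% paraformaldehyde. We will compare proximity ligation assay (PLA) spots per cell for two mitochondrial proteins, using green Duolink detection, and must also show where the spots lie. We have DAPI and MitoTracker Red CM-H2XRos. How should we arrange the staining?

Comments. You want a number and a location, and the location requires an extra label. Anything added for one readout may disturb another taken from the same sample. Here the addition would be MitoTracker, which can reduce PLA spot numbers for unknown reasons. In fly cells that is only a suspicion, but an undercount could distort the starvation effect, so count without the dye.

1. Seed two parallel sets per condition.
2. Leave the counting set and its antibody-omission controls free of MitoTracker.
3. Load the other set alive, starting with 500 nM for 30 minutes, then fix and run PLA on both together.
4. Take location and mitochondrial content from the stained set, using immunofluorescence for content if starvation alters membrane potential.
5. Before ever combining the readouts, compare identically imaged stained and unstained coverslips in both conditions.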